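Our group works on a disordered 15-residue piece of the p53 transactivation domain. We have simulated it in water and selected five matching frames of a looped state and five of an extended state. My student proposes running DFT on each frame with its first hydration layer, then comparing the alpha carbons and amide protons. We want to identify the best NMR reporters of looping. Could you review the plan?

The most valuable change is to replace the hydration layer with a dielectric continuum. Real water rearranges rapidly during an NMR measurement. Ten frozen layers instead give ten different perturbations, and most of your reporters could vanish into that noise. Continuum amide proton shifts run low, but a consistent error drops out of the comparison.

Have your student keep the layer, frozen, only for a PM7 relaxation. Then delete it and calculate GIAO shifts at ωB97X-D3/cc-pVDZ with COSMO set to ε = 78.4. Before queuing those jobs, put the structures through UCBShift-X and PPM, which cost little and often resolve states at least as clearly.

Also widen the search to all nuclei, because being an alpha carbon or amide proton does not predict usefulness. From each state's mean and standard deviation s, compute S = |mean_loop − mean_ext| / √[(s_loop² + s_ext²)/2]. Prefer sites exceeding 3.29 by several methods, and distrust amides that gain an internal hydrogen bond on looping.

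The evidence here is limited and not unanimous, so have your student rerun three residues with waters and see whether the standard deviations grow.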